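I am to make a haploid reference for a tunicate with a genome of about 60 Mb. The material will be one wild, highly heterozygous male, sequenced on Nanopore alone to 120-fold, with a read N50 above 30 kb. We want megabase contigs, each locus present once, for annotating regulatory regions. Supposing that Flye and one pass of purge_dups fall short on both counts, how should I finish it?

The obvious fear is that repeats will defeat the assembler, but reads this long should cross most of them.

What concerns me more is asking for one answer from data that contain two. Where inputs conflict, a reconstruction branches and gets cut into pieces. Tidying the output can remove spare pieces, but the cuts were made earlier and remain.

Here the conflict is between the maternal and paternal chromosomes. Divergent loci will appear twice, with broken contigs around them. Further purging might lower duplication, but I would still have genes severed from their regulatory regions.

So I'll use the flagged haplotigs to decide which reads to remove. After recording size, N50 and BUSCO scores, I'll align the reads with LAST and last-split to the entire draft, so that both alleles compete for each read. Reads assigned to haplotigs go, and everything else, including unaligned reads, goes into a fresh Flye run with a 10 kb minimum overlap. Filtered regions will drop to about 60-fold, so I must reset the purging cutoffs every round.

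I'll repeat until purge_dups finds no haplotigs, saving each assembly and rejecting any that loses appreciable completeness. Then I'll polish whichever has the best balance of contiguity and low BUSCO duplication, even if it comes from a middle round.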